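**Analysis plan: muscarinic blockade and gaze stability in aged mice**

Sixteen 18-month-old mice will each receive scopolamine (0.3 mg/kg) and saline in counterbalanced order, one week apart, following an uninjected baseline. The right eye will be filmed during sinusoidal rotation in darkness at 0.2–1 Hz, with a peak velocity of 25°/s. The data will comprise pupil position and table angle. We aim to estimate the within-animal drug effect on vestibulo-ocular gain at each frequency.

**Eye preparation.** Every session entering the main analysis, including baseline and saline sessions, must use pilocarpine together with brimonidine 0.2%/timolol 0.5%. Pilocarpine alone is reportedly insufficient because scopolamine blocks its target on the iris sphincter. Oversized pupils would then cost us data mainly in the drug condition, which no later analysis could recover. A higher dose or carbachol would still depend on the blocked receptor. Brimonidine, an alpha-2 agonist, instead reduces noradrenaline release to the dilator. Identical drops throughout keep their effects from being mistaken for scopolamine's.

**Pilot.** Comparative pupil measurements are lacking, and our starting schedule is unvalidated, so we will first check diameter and tracking in scopolamine-treated aged mice in darkness. We will instil 1–2 μL of brimonidine/timolol at injection and an equal volume of 1–2% pilocarpine after five minutes, removing excess fluid each time. The lowest dose that sustains tracking will then be fixed.

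**Timing.** Acquisition will begin about 15 minutes after pilocarpine and end within 90 minutes of injection. Frequencies will be tested at the same times in each condition, since gain can decline with repeated testing.

**Side effects.** Alertness and temperature will be recorded, as absorbed brimonidine may sedate and timolol may slow the heart. Separate saline sessions will compare the combination with pilocarpine alone to detect any depression of gain.

**Calibration.** Pupil diameter will be reported by condition and used to correct the conversion to eye angle. We will not assume that equal drops produce equal pupils.

**Outcome.** Gain is eye amplitude divided by table amplitude. We will report paired scopolamine-minus-saline differences with confidence intervals. Exclusions will depend on tracking quality and never on low gain alone, because a real reduction of around half is plausible.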